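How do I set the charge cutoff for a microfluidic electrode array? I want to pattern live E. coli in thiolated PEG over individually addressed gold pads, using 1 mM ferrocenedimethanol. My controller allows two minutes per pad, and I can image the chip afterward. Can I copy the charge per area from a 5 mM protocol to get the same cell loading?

Matching charge won't ensure matching loading. On indium tin oxide, 1 mM passes charge over two minutes but traps few E. coli, while 5 mM traps plenty. Start at 5 mM.

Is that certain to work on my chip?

No. Gold pads in channels may behave differently, so check. Deposit at both concentrations to equal charge per area, with cells present and equal delays after loading. Rinse, then compare thickness and cell signal in confocal stacks. Keep 1 mM if both match. If it falls well behind, increase the concentration rather than the duration.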